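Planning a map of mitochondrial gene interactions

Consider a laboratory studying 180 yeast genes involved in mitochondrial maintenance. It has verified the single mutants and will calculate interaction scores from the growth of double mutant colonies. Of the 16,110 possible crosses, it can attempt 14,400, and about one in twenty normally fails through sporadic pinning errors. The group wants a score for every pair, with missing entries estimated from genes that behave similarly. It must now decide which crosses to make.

Begin with the fraction of pairs that will yield data. When that fraction, f, is one half or less, random scattering can impute less accurately than crossing a random reference panel with all N genes. The probable reason is that two genes share only about Nf² measured partners, which at low coverage may be too few to establish their similarity. Between 50% and 60% coverage, the better choice is unsettled.

This laboratory expects 13,680 successful crosses, or about 85% of the map. Two genes will share roughly 130 partners, so ordinary random sampling is appropriate. The work proceeds as follows.

1. Draw 14,400 pairs at random, make the crosses, and score them.
2. Set aside a few hundred random scores for validation. Exclude them from all similarity calculations, features and model fitting.
3. For each gene, rank the others by Euclidean distance over the partners measured with both. Adjust for the number of partners, for example by averaging the squared differences before taking the square root.
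4. For a pair A–B, take A's scores with the five closest neighbors of B that were measured against A. Take the corresponding five scores for B.
5. Add 25 scores between the neighbors of A and the neighbors of B, going further down both rankings wherever a score is absent.
6. Fit a linear regression on these 35 features using the measured training pairs, and apply it to the gaps. This generally works better than averaging the neighbors.
7. Correlate the predictions with the validation scores. Examine positive interactions separately, since they are much harder to predict than negative ones.

Findings on screen design vary between laboratories, and the coverage boundaries are only guides. If a comparable dense map exists, check the choice by masking it repeatedly to 85% coverage under each design and comparing the predictions with the hidden values.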